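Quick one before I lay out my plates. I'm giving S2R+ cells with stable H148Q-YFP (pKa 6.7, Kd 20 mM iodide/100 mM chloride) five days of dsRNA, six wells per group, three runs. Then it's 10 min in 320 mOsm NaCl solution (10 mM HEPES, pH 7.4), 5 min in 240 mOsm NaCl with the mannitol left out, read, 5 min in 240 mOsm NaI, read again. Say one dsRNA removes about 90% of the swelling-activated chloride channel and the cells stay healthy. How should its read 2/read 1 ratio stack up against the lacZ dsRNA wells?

I start with what the ratio compares. Both reads come from the same well at 240 mOsm, so cell number and YFP expression cancel, and the main change is the replacement of chloride by iodide. In lacZ wells, swelling opens the channel and admits iodide, which binds the indicator about five times more tightly than chloride and quenches it.

My first worry is pH, since with a pKa of 6.7 this YFP will dim if swelling acidifies the cytoplasm. However, read 1 comes after five minutes of swelling, so much of that shift is already in the denominator, and any further drift shared by both groups won't alter their order. To erase the difference, the knockdown cells would have to acidify selectively between reads, by roughly several tenths of a unit. I see little reason for that in healthy cells in buffered solution at constant osmolarity.

I also wonder whether read 1 is really equivalent between groups. The lacZ cells can lose chloride and recover some volume, while the knockdown cells stay more swollen, so their starting chloride may differ. That won't cancel perfectly, but with a Kd of 100 mM, a 10 mM difference changes fluorescence by less than a tenth. Just 20 mM intracellular iodide would quench it by roughly 40 to 50%, so iodide entry should dominate.

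Finally, could the remaining tenth of the channels let iodide catch up in five minutes? That would require the controls to equilibrate within roughly half a minute. Native channels are more likely to load cells over tens of seconds to minutes, which would narrow the gap without closing it.

I expect the knockdown wells to have a clearly higher read 2/read 1 ratio than lacZ, closer to 1 because they quench less. Residual channels and other iodide routes will still cause some dimming, so I wouldn't expect exactly 90% less quenching. I'd lay out the plates as planned.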